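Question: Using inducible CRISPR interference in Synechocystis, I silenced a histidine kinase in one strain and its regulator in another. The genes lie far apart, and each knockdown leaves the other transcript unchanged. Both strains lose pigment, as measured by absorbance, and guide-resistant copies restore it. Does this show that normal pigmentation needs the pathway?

Best answer: Not yet, because each knockdown leaves the other protein unpartnered, and that protein might itself reduce pigment. A guide-resistant copy reunites the pair, so you would see rescue either way.

This possibility is little studied, but you can check it. Silence both genes together, verify both knockdowns, and measure pigment beside the singles and a non-targeting control. Confirm with a fully segregated double deletion, since residual protein could sustain signalling. Pigment loss rescued by both genes supports a requirement. A confidence interval excluding meaningful loss means the pathway is dispensable here.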